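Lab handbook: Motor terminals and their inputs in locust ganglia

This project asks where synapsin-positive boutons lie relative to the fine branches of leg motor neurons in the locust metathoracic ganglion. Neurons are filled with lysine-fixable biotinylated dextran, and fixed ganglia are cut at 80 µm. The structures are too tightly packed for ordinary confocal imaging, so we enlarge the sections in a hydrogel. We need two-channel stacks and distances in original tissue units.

1. Label with anti-synapsin, secondary antibody and a nuclear dye. Amplify the dextran with fluorescent streptavidin, because tracers fade considerably during processing. Save an unexpanded section from every ganglion for calibration.
2. Anchor overnight in 0.1 mg/ml Acryloyl-X to link proteins to the gel. Polymerize for 2–2.5 hours at 37 °C, then digest overnight at room temperature in 8 U/ml proteinase K so the tissue can stretch evenly.
3. **Remove the protease with PBS and apply the primary again.** This second round matters most for brightness and adds at least four days. Direct expansion spreads an already depleted label through roughly 30 times the volume, whereas digested tissue can still capture fresh antibody. Match the first incubation: anti-synapsin at 1:50 in PBS, 0.2% Triton X-100 and 2% goat serum, for two days at 4 °C.
4. **Wash and apply the secondary again**, at 1:250 in PBS with 1% goat serum, for two days at 4 °C. This supplies new fluorophores.
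5. Wash, then expand with six water changes of 15 minutes each. Delaying the restaining until afterward offers no clear advantage.
6. Measure ten nuclei of one cell type per section. Calculate E as mean expanded diameter over mean unexpanded diameter, and divide distances by it. Specimens vary, and assuming fourfold expansion usually understates lengths.
7. Align before-and-after images of one nucleus with a similarity transform, then fit a B-spline to reveal distortion. Inspect labeling across depth, since some antibodies penetrate poorly.
8. Validate on the first ganglion, because the benefit is known only qualitatively and may not transfer to this tissue. Prepare once-stained, fully restained, secondary-only restained and never-primary gels. Compare background-subtracted mean intensity multiplied by E³ at matched settings and depths. A gain over secondary alone suggests fresh primary helps. Drop the repeat if it adds only background or one round suffices.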